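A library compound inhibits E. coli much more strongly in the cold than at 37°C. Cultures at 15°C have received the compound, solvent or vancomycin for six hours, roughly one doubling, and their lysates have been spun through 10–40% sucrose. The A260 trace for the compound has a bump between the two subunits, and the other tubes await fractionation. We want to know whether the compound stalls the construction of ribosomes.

Start with what the detector sees. A260 reports RNA, and position reflects a particle's mass and shape. Neither records its history, so:

Signal near 40S = directly stalled precursors + indirectly stalled particles + damage products + overlap from neighboring peaks.

Reading the bump as direct inhibition sets the middle terms to zero. Yet translation inhibitors generate abnormal particles, probably by restricting ribosomal protein supply. Even vancomycin can give a 40S feature after a doubling at 15°C, possibly through lysis. Evidence for that is limited, but the vancomycin tube may well have a bump too. Each step below separates these terms.

1. Side effects depend on dose and growth, so measure minimum inhibitory concentrations (MICs) and doubling time at 15°C. Run solvent, chloramphenicol and vancomycin at every harvest.

2. An assembly block affects new particles promptly, whereas damage can take time to accumulate. This makes timing the main separator. Add [14C]-uridine with the drug and read counts and A260 at about 1%, 15% and 100% of a doubling, here 4 minutes, 55 minutes and 6 hours. Peaks seen only late remain suspect.

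3. Broken cells scatter less light and leak, so track turbidity and released RNA. Use earlier harvests if lysis or a vancomycin peak appears.

4. Precursors tend to retain untrimmed 5′ ends. By primer extension, calculate immature/(immature + mature) for each rRNA. Compare matching solvent fractions, since normal free 30S also holds much unprocessed RNA. Assign the subunit from absolute 16S and 23S amounts.

5. Both unfinished and degraded particles can lack late-binding proteins. Quantify proteins by mass spectrometry against 15N-labeled ribosomes, and also seek assembly factors such as DeaD and RbfA.

6. Productive precursors mature. Wash out the drug, add 1000-fold excess unlabeled uridine, and follow label into mature particles for three hours. Chase the solvent culture too, because residual label can enter for about half an hour.

7. Finally, exclude indirect stalling by confirming that bulk translation, cell-free translation and ribosomal protein synthesis persist above the MIC.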